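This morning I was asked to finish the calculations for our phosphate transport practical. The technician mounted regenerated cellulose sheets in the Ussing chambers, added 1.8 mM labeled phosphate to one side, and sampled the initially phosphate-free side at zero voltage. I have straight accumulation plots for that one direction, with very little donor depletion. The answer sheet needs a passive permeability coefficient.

These slopes come from phosphate diffusing through water-filled pores. Had the barrier been living gut, a saturated carrier could have supplied much of the flux at this concentration, and I would have reversed the gradient to check for equal transfer. But cellulose has no cells or transporters, so one direction is enough. I will divide each slope in nmol/s by the exposed area in cm² and by 1,800 nmol/cm³, then enter the mean on the answer sheet as passive permeability in cm/s.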